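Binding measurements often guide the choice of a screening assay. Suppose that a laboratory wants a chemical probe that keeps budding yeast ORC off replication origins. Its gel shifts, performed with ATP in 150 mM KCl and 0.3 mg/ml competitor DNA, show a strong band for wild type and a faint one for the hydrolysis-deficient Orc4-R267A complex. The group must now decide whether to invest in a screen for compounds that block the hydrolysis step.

The decision requires suppressing hydrolysis in the unaltered protein. Incubate subsaturating wild-type ORC with either ATP or ATPγS, confirm that little analogue is consumed, and compare shifted/(shifted + free) on one gel. Similar values are expected, meaning that blocking hydrolysis alone is unlikely to clear origins. The group should then screen directly for lost DNA binding.

The faint band misleads because R267A, although apparently normal in mild footprinting, also forfeits ATP's roughly sevenfold enhancement of binding in stringent gel shifts. Evidence comes from a single origin, so run the comparison on the intended screening DNA.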